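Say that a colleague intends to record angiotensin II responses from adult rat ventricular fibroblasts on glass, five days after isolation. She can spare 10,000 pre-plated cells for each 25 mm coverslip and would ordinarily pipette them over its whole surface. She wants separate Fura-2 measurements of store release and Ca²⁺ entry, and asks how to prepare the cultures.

Each trace comes from a cell that has spent days among its neighbors. Angiotensin II in Ca²⁺-free solution reveals release, and restoring Ca²⁺ reveals entry. In some cardiac fibroblast cultures, sparse growth on glass weakens the first signal and leaves the second unmeasurable. Whether rat cells behave this way is unsettled, so she should check.

If N cells attach within a circle of diameter d, their density is

ρ = N/(πd²/4).

Spread across 25 mm, her cells start at only about 20 per mm². Solving for the diameter gives

d = √(4N/(πρ)).

Taking 300 cells/mm² as a provisional minimum, 10,000 attached cells must fit within 6.5 mm. A 6 mm circle gives about 350 per mm² without using any extra cells.

She should therefore place the cells in a 10 µL drop of that width on dry glass, incubate it humidified for 1–2 hours, and then add medium. On day 5, she should compare its center with a thinly seeded coverslip from the same preparation. If both show entry, she can choose by the α-smooth muscle actin phenotype she needs. If only the drop culture does, she should seed in drops.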